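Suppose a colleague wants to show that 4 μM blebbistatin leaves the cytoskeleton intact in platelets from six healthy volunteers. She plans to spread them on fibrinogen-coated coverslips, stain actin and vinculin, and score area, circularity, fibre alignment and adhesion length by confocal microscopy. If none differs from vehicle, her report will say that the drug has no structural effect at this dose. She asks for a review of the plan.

Most people would start with exactly these confocal scores, and at this dose they would be falsely reassured. Morphology reveals blebbistatin only above about 16 μM. Already at 3 μM, human platelets on fibrinogen have less F-actin signal per bundle width, dimmer myosin IIA clusters, and larger vinculin nanoclusters with fewer localizations each. Adhesion length hardly responds. Scoring more cells is no substitute for measuring packing, so the plan should change as follows.

1. Divide each volunteer's washed platelets among vehicle, 3 μM blebbistatin as a reference, and the 4 μM test dose. Spread them for 60 minutes at 37 °C in Tyrode's HEPES containing 1.8 mM CaCl2.

2. Wash, fix for 15 minutes in 3% paraformaldehyde and permeabilize. Stain all conditions side by side, because uneven labelling would shift the very signals being compared.

3. Label one set with Star635P-phalloidin and with Alexa Fluor 594 for myosin IIA. Acquire τSTED images with 20 nm pixels.

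4. Lay profiles at right angles to actin bundles and divide the cumulative intensity of each by the bundle's width. Threshold the myosin clusters and record their median intensity.

5. Label vinculin in a second set with Alexa Fluor 647. Postfix for 10 minutes in 2% paraformaldehyde, then acquire STORM data in photoswitching buffer.

6. Apply DBSCAN within adhesions, beginning with a 17 nm radius and a minimum of 15 points. Report cluster area and localization density.

7. Compare treatment groups using the matched donors. On her microscope, the 3 μM reference should give lower actin intensity per width than vehicle. If it doesn't, a normal result at 4 μM is no evidence of an intact cytoskeleton.

Lower signals could partly reflect reduced protein recruitment, but they indicate a change either way. She should remove "no structural effect" from the draft, book the super-resolution sessions and base her conclusion on the three packing comparisons.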